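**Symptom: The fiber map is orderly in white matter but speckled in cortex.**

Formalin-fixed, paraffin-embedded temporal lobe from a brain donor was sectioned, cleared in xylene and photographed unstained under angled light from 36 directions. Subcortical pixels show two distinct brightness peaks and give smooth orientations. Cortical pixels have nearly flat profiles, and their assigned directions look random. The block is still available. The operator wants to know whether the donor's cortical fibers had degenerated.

**Likely cause:** The section was scanned after its wax was removed. Scattering depends on refractive index differences, which paraffin probably enhances around fibers. Dewaxed, unstained tissue is almost transparent, and gray matter orientations fall into noise even while white matter maps well. This scan therefore cannot establish degeneration.

**Remedy:** Recut the block and scan with the paraffin in place.

1. Float a 5 µm section onto glass and dry it below the wax's melting point.
2. Omit xylene, alcohols, stains and solvent-based mountants. Clean the bare glass.
3. Choose the exposure on this brighter section and hold it constant through all 36 directions, illuminating at about 45°.
4. Divide each frame by the blurred, normalized diffuser frame for that direction.
5. For peaks roughly 180° apart, calculate the orientation as (φ₁ + φ₂)/2, modulo 180°.

**Verification:** Before any dewaxing, look for clear cortical peak pairs and coherent directions that repeat in the next section. Support for the paraffin advantage is still thin, so this check matters. Staining the original slide offers only partial recovery.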